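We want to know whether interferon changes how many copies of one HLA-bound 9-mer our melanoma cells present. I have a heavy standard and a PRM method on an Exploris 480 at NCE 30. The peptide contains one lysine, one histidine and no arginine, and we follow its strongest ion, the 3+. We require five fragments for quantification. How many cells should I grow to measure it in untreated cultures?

Scaling cell numbers from your current quantification limit is customary, but NCE 30 may be destroying your fragments. Three charges on two basic residues leave a proton free to promote cleavage. Try NCE 16 first. The optimum can be about half the default and ten units below the 2+ ion's, though that gap rests on little evidence. Needing five fragments is no reason to stay in the twenties, since several can already be abundant in the mid-teens. Sweep your standard from 4 to 42, maximize the fifth strongest fragment's intensity, then measure the quantification limit and calculate cell numbers.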